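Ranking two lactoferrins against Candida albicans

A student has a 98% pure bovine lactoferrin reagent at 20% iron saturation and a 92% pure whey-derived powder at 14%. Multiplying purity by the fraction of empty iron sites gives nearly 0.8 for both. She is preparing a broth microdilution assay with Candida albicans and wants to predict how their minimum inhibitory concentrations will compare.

Matching scores do not establish matching potency. If the powder is rich in lactoferrin fragments and the reagent is intact, she may need around sixteen times more reagent, even after stripping its iron. That estimate rests on few products, so she should check her own.

She should look for fragments on a gel overloaded with 100 μg per lane, then assay each product untreated, iron-depleted and iron-loaded, at remeasured protein concentrations. The depleted pair reveals the effect of source. The powder may stay active after dialysis and fail once loaded, but neither outcome rules out fragments.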